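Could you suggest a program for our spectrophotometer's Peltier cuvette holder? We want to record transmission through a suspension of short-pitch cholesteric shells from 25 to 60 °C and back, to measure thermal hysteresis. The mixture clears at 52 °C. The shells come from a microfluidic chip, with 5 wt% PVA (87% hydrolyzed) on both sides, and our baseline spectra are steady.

Most people would start by choosing a gentle ramp, but your stabilizer matters more. With that PVA, shells can survive heating and burst seconds after becoming cholesteric again, so your apparent hysteresis could reflect breakage. Remake them with 5 wt% PVA, at least 98% hydrolyzed, in both water phases, dissolving it at 90–95 °C. This also largely removes the anchoring change near clearing, although cooling still leaves a disordered texture that affects transmission. Support for this choice is only qualitative, so count intact shells under a microscope before and after one cuvette run.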